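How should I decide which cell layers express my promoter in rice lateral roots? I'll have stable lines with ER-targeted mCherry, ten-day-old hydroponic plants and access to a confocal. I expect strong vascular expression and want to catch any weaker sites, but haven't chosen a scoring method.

**Best answer:** You are seeking weak producers beside strong ones that they're connected to. In that arrangement, stray output can make idle cells look active. Immunologists see it when antibody from one cell drifts into the capture particle holding another.

Your vascular cells are the strong producers and plasmodesmata are the connection, so scoring by brightness could invent weak sites around them.

In Arabidopsis, ER-targeted mCherry can come with a free fraction that moves between cells and forms a reproducible halo. Treat that as a possibility in rice, and score by subcellular pattern. Image each dim layer at high magnification and its own exposure, slicing thinly through nuclei. Accept cells with reticulate ER signal and dark nuclei. List those with only nuclear and cytoplasmic signal as probably supplied by neighbours, and check any important ones by RNA in situ hybridization.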